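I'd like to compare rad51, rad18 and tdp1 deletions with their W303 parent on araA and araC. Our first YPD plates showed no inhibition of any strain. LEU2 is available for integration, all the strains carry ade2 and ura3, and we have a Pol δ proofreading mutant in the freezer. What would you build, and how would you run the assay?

Build one LEU2 construct carrying two human kinases. Put adenosine kinase (ADK) between the TEF1 promoter and CYC1 terminator, and deoxycytidine kinase (DCK) between the ADH1 promoter and terminator. Yeast mainly fails to add the first phosphate to these drugs. Copying the transporter-plus-kinase layout of labelling strains would spend a gene on uptake while leaving araA to DCK, which activates it poorly.

Change the plates too. Repair ade2 and ura3, then use defined medium with thiamine, adenine, uracil and leucine left out. Yeast's own transport is sufficient there, which may not hold on YPD.

Calibrate with the engineered parent, the engineered proofreading mutant and a kinase-free control. Try 10–20 μM of each drug first, adjusting until the mutant is inhibited and the parent still grows. Spot your engineered deletions in threefold steps and photograph them over five days.

Before attributing a difference to repair, confirm comparable ADK and DCK levels by western blot. Add hENT1 only if the positive control responds weakly despite expressing both proteins.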